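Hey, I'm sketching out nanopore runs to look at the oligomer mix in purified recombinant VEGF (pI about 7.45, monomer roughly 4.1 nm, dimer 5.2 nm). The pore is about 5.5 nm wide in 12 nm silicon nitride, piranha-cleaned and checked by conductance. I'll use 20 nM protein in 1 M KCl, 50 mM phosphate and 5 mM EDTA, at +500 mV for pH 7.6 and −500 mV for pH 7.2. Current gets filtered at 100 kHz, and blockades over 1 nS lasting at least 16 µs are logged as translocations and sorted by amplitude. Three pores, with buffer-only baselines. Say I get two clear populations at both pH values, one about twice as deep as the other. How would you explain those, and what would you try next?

Let's start with what we borrow from DNA sensing: a strongly charged molecule that reliably threads through. VEGF near its pI has little charge, so electroosmosis and wall contact matter, and some events could be retreats. Could collisions create a whole population? We roughly estimate 16 nS for the open pore, 2 nS for a monomer inside and 4–5 nS or more for a dimer. Glancing collisions should mostly give a shallow, broad tail. Two clear peaks under both polarities favour proteins entering the pore, although they cannot prove which side they leave.

Our sizes also predict the ratio, since (5.2/4.1) cubed is about two. However, native VEGF is a disulfide-linked dimer, so dilution alone won't produce monomers. We would need some unlinked chains, which is plausible in recombinant material. Otherwise, we could be seeing dimers and their pairs, though pairs would fit poorly, or different dimer orientations.

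Finally, freely moving proteins cross in around a microsecond or less. Our 16 µs cutoff selects those that linger, which can substantially skew counts while preserving the amplitude classes.

Our best working reading is therefore monomer for the shallow population and dimer for the deep one, without treating event fractions as solution fractions. Next we should add TCEP, expecting deep events to give way to shallow ones, and compare with a non-reducing gel. Then we should vary voltage: dwell times that shorten with stronger bias would support passage through the pore.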